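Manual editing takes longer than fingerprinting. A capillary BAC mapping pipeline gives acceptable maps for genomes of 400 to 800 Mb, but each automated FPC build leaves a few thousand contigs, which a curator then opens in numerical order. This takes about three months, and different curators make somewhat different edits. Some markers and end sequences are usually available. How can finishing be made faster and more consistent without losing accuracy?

Automate the routine merges, then give curators a ranked list of problems with written decision rules. Opening contigs in numerical order spends most of the time on ones that need nothing.

- Remove cross-well contamination and fingerprints with outlying band counts before building, because these cause many false joins.
- Build stringently, run the DQer on contigs with over 10% Q clones, and relax the cutoff in steps of about five orders of magnitude, automatically merging ends at each step. Require two matching clones per end.
- Use a script to flag conflicting map positions, end sequences hitting separate regions of a related genome, Q clusters, contigs still above about 20% Q clones and points spanned by one clone. Review suspected chimeras first, ranked by Q fraction, and candidate merges second, largest first, leaving unflagged contigs alone.
- False joins from the initial build can share enough bands to survive the DQer and stricter rebuilds. Split when markers or end sequences place at least two clones in each of two regions, never on Q fraction alone.
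- Accept weaker merges only when they are reciprocal best matches with marker or synteny support. Log the evidence for every edit, and stop when a day's work barely changes N50 or anchored length.

Calibrate this on a finished project, preferably one since sequenced, by counting correct and false joins at each step. Check the Q ranking there too, as it may not hold for every genome. Having two curators independently edit the same 50 contigs will expose ambiguous rules, and auditing a random sample of unflagged contigs will show what the script misses. If chimeras still dominate, LTC can find them from their branching overlap networks.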